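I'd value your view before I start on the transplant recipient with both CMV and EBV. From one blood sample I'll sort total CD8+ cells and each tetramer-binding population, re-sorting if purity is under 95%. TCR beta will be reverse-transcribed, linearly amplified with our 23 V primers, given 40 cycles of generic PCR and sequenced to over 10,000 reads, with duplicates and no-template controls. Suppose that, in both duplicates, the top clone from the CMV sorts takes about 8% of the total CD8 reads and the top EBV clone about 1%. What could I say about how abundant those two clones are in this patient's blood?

Each T cell generally expresses one productive beta chain, and linear amplification followed by generic PCR limits primer bias, so read shares roughly track cell shares. You are counting RNA, though, so could virus-specific cells be overrepresented? Receptor transcript levels vary with activation, but averaged over a circulating clone the differences should be modest, and are unlikely to explain an eightfold gap. Sampling is adequate too, at roughly 800 and 100 reads per 10,000.

I'd say both clones are substantially expanded, with the CMV clone making up roughly one in twelve blood CD8 cells and the EBV clone one in a hundred. Multiply by the absolute CD8 count to estimate cells per microlitre.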